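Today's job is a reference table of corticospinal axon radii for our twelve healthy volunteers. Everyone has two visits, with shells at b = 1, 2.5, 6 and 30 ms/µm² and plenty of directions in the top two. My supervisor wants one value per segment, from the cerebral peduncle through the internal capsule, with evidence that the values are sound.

Before promising one value, I should see whether these data give two. A single axonal compartment requires equal radii from the spherical mean (SM) and spherical variance (SV). Comparing visits cannot test this, since any bias returns with the volunteer.

I need Rician harmonic fits through order six, keeping the normalized order-zero and order-two norms as SM and SV. After pooling coherent segments to SNR near 100, I'll compute r⁴ = ln(y₆/y₃₀)/(κ₃₀ − κ₆), first with y = √b·SM and then with y = b^(3/2)·SV/(2bD∥ − 3). Here κ = 7γ²G²δ/(48D₀), using the gyromagnetic ratio, gradient amplitude, pulse duration and D₀ ≈ 2.5 µm²/ms. Parallel diffusivity D∥ comes from a standard-model fit up to b = 6.

I'll look for paired offsets and ask whether Lin's concordance between estimators approaches that between visits. If simulated noise, dispersion and plausible diffusivities cannot explain a gap, my table gets two columns of effective MR radii. Neither is guaranteed glia-free. Somas drop out of SV, but glial processes can raise both, generally SM further.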